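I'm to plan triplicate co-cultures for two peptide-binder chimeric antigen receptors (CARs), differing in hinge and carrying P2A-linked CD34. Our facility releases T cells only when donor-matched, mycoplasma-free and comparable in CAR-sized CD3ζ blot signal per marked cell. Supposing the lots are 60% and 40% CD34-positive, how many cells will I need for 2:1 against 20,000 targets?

I'd be counting a sign of readiness, which flatters cells whenever a further requirement goes unmet. Thawed stem cells can look viable and later stop growing, probably from overly fast cooling. My equivalent would be plentiful CD34 with hardly any CAR, masquerading as a poor hinge.

But that needs marker and receptor to part company in one construct, and the release blot already excludes it. Ordinary normalization will do.

Each well needs 40,000 marked cells. I'll mix two parts of the 60% lot with one part untransduced cells from that donor, bringing both to 40%. That makes 100,000 T cells per well, or 300,000 per triplicate, plus pipetting allowance.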